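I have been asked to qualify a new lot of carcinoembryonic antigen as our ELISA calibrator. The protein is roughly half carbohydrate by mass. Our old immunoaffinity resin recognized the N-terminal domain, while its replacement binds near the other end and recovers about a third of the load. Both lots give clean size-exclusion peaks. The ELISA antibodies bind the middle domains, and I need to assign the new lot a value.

My first thought was to read it against the old standard, since neither resin touches the assay epitopes. But two thirds of the protein is being lost, and the retained third may be a particular set of glycoforms. Those molecules could carry different sugars in the middle domains too. A clean peak cannot exclude that, and a single ELISA value would confuse reactivity with concentration.

I will run portions of one starting batch over both resins and through a less selective purification, finishing all three on the same sizing column. After measuring protein by amino acid analysis, I will titrate equal amounts against each assay antibody and antibodies to the remaining domains. None of those signals can serve as a loading control, because any might move.

If the curves differ, I will request site-specific glycan analysis and favor the route that preserves our assay epitopes. My concern is borrowed from HIV Env, where the glycan explanation is correlative, so only these titrations can tell me the direction or size of any shift here.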